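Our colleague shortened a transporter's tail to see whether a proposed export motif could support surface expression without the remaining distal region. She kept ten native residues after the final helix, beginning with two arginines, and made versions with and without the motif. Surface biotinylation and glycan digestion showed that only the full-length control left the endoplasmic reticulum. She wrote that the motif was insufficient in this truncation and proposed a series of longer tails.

Her conclusion is sound as worded. Such retention can mislead when a deletion strips away the positive residues anchoring the cytoplasmic end of a helix, since export may need those residues together with the motif. In that event, one restores them with and without the motif before implicating anything larger. Both of her truncations contain the two native arginines, however, so their loss cannot explain the result. She should proceed with the longer tails, using the same assays to find which additional region supports folding or export.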